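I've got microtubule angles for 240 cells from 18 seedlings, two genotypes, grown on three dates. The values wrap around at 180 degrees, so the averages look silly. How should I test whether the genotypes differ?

Double the angles to handle the wraparound, then compare genotypes with a permutation test on seedlings. Your sample size is 18, since cells from one seedling aren't independent.

1. Measure every angle against the same reference, such as the cell's long axis.
2. Double each angle and take its cosine and sine, so that 1° and 179° become neighbours.
3. Average these within each seedling to get a pair, C and S. The mean orientation is half of atan2(S, C), and the vector's length shows how well the cells agree, from 0 to 1.
4. Calculate the difference between genotypes in mean C and S within each date, then average across dates. The length of that difference vector is your test statistic.
5. Shuffle genotype labels among seedlings within each date 10,000 times. The p-value is the fraction of shuffles giving a statistic at least as large as yours. Only dates with both genotypes contribute.

This test responds to both orientation and spread, so plot the 18 seedling vectors, coloured by genotype, to see which changed.

If you only want to know whether one genotype is more transverse, fold the angles into deviations from transverse (0° to 90°) and fit deviation ~ genotype + date + (1 | seedling) in R's lmerTest, using unique seedling IDs. This is easier to explain but loses handedness, which matters for twisting mutants.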